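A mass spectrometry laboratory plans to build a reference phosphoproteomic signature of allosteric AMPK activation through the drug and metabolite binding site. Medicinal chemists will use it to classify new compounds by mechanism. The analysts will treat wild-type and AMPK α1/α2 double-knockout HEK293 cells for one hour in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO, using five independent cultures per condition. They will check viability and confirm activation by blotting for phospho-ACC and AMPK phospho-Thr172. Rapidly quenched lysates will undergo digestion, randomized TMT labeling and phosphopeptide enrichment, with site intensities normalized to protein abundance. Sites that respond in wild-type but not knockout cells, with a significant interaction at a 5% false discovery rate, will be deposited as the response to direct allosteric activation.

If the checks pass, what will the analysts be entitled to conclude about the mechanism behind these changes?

Deleting both α subunits removes AMPK's catalytic activity, however that activity would have been switched on. The comparison with wild-type cells therefore tests whether a response needs AMPK. The deposit makes a further claim, that the response arises through one binding pocket, so we must ask whether anything in the design tests that.

Several familiar worries are well covered. Normalizing to protein abundance guards against mistaking more protein for more phosphorylation, rapid quenching limits stress during harvest, and matched DMSO cultures account for solvent and serum withdrawal. If the drug inhibits an unrelated kinase equally in both lines, the interaction test should exclude the affected sites.

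Now suppose the drug also mildly impairs ATP production. AMP and ADP would rise, bind the γ subunit and activate AMPK. The resulting changes would appear in wild-type cells, vanish in the knockout and pass the statistical filter. The cells could easily remain viable for an hour, and both phospho-ACC and phospho-Thr172 would rise. Every check would pass even though part of the response came by another route.

How likely is this? MK-8722 is a potent direct activator, so binding at the pocket probably drives much of the response. However, 10 µM is far above the nanomolar concentrations that activate the purified enzyme, which leaves room for secondary effects, and nothing here measures them.

Even a perfectly selective drug would leave the chemists with a difficulty. AMPK phosphorylates many of the same substrates whether it is activated by a pocket ligand, energy stress or calcium signaling. A mitochondrial poison could thus match the signature well and be classified as a direct activator. Keeping only AMPK-dependent sites makes this more likely, since the changes that would betray the poison lie largely outside that list.

The analysts can confidently conclude that these are AMPK-dependent responses to 10 µM MK-8722 under these conditions, including indirect downstream effects, and should deposit them under that name. Before the list is used to assign mechanism, they should show that the response is lost with a β subunit pocket mutant that still responds to energy stress, and test whether it can be distinguished from the response to an indirect activator such as phenformin.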